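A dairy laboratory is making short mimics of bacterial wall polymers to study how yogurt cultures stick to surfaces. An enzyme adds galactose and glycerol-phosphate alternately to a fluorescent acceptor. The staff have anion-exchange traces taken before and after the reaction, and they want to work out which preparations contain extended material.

Begin with what each transfer does to retention. Neutral galactose advances a short chain's elution by some time a. Charged glycerol-phosphate delays it by some time b. As rough bookkeeping, n complete repeats give:

shift ≈ n × (b − a)

Reasoning from charge alone omits a and predicts a ladder of later peaks. When a is close to b, however, the shift is near zero even for five or more repeats. An unmoved peak thus cannot tell you n. The terms change with length, and longer chains do elute progressively later. A glycerol-phosphate homopolymer has no opposing term at all.

It follows that short alternating products need a different separation, which a dense gel supplies by sieving. First verify that 25% polyacrylamide separates known short products from the acceptor. Build those standards one transfer at a time with mutants retaining a single active domain, removing enzyme by filtration after each step.

Next, react 50–250 µM acceptor with 5 mM of each donor and 25–50 nM enzyme, adjusting from a wild-type time course. Low enzyme limits chains started without acceptor. Run wild-type, single-donor, no-enzyme and no-acceptor controls. Quench, mix 1:1 with 2 M sucrose, and load beside unreacted acceptor.

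Record fluorescence, which should reveal small tagged products, before applying Alcian blue and silver, the proven stain, which can miss them. Because mobility depends on tag and charge, read positions against the controls. Extension means an acceptor-dependent ladder or smear unlike the acceptor and single-transfer lanes.

The same bookkeeping gives two HPLC checks for uncertain samples. Supplying only the next required donor isolates −a or +b, demonstrating one transfer but not polymerization. Overnight incubation with a hundredfold donor excess can carry chains into the late-eluting range.

Evidence for the cancellation covers only one polymerase family and column type, so use the standards to find where it ends in your system.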